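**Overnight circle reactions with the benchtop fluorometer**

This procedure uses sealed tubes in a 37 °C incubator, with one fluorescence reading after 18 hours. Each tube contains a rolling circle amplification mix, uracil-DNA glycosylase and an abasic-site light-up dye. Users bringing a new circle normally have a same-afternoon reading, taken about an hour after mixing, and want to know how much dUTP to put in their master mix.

1. Base the recipe on 18-hour brightness. The afternoon reading misleads because high dUTP fractions lead for roughly 100 minutes, while fractions below about 2% tend to finish ahead.

2. Prepare tubes with dUTP making up 0, 0.5, 1, 2, 10 and 100% of a 1 mM dUTP plus dTTP pool. This brackets the likely optimum near 1% without altering the nucleotide supply.

3. Divide the dye concentration by the amount of that pool consumed. For 50 µM dye and complete consumption, this gives 5%, a rough ceiling beyond which extra sites lack dye.

4. Read at 1, 2, 4, 16 and 18 hours, returning tubes promptly to the incubator. This instrument records no curve, so repeated readings are needed to reveal a change of leader.

5. Subtract the 0% tube to remove background, and select at 18 hours. Test lower fractions if 0.5% wins, then replicate the best and its neighbors to confirm it.

6. Repeat after changing the circle, enzyme, dye or nucleotide concentration, because the suggested time and fraction are thinly supported estimates.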